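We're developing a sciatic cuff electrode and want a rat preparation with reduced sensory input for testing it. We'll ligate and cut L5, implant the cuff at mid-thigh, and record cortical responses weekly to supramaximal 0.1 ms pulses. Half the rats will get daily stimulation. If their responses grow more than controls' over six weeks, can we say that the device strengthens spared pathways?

You would be assuming that the set of axons under the cuff stays fixed after the injury. Severed peripheral fibers extend again, however, and an electrode recruits newcomers along with survivors. Returning L5 axons could enlarge your response, exaggerating the gain in spared pathways. The controls don't resolve this, because daily stimulation might itself promote regrowth.

So you could claim a larger response, but couldn't yet name its source. Rat L5 can grow around its ligature and conduct from the sciatic nerve by two weeks, ahead of reaching the paw at three to four. Most of your experiment falls after that first date.

Add a terminal session for both groups. Look under magnification for a strand ventral to the knot, remembering that it may be nearly transparent. Measure the response, sever the freed stump and all regrowth at the original injury, and measure again. Verify that cuff pulses no longer activate the L5 root. Report both measurements, since losing spontaneous L5 activity could also shift spinal excitability. Credit spared pathways only with the group difference that survives the cut.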